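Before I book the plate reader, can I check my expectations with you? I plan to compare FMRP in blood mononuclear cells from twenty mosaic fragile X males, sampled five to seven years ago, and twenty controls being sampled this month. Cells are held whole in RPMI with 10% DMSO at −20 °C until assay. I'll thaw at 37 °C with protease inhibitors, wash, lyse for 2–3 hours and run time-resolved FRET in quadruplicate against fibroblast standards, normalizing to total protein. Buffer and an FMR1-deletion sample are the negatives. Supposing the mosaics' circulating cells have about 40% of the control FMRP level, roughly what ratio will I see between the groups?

The step I'd look at hardest is storage. Freezing in 10% DMSO, thawing warm and washing assumes cells kept in liquid nitrogen, where chemistry essentially stops and membranes survive. At −20 °C, a concentrated DMSO and salt solution remains liquid around the cells. Membranes fail and released proteases can keep working. Over years, FMRP is likely to be cleaved, aggregated or leaked into medium that your wash discards. Inhibitors added at thawing come too late.

Would normalization rescue this? Only if total protein disappeared in proportion, which is unlikely. FRET needs both epitopes on one molecule, whereas a protein assay also counts fragments and durable structural proteins. Your controls will suffer too, but for weeks rather than years, and neither the fibroblast standards nor the negatives will reveal the difference.

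I'd expect a ratio well below 0.4, plausibly near zero, with many mosaics resembling the deletion sample. The exact value can't be predicted or corrected, because storage time is completely confounded with group. Before booking, test any control cells stored equally long at −20 °C, if they exist. For a valid comparison, resample the mosaics alongside the controls, and either assay promptly or store both in liquid nitrogen.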